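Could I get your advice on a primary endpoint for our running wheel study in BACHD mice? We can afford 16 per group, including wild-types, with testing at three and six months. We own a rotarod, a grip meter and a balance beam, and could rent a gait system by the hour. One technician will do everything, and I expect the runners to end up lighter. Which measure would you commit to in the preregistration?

I'd commit to accelerating rotarod latency at six months, comparing BACHD runners with sedentary BACHD mice and adjusting for body weight. The rotarod deficit is well established in this line, and one technician can measure it consistently.

Weight is the catch, because BACHD mice are heavy and lighter mice stay on longer. Preregister a model with weight at testing, sex and, if you can collect it before the wheels go in, baseline latency. Since running itself changes weight, also report the result without that adjustment as the total benefit. Sixteen per group gives about 80% power for a difference of one standard deviation, so keep the three-month and wild-type comparisons secondary.

Use 4 to 40 rpm over five minutes, with one training day followed by three trials daily for three days, at least 15 minutes apart. Average all nine, and count a full passive rotation as a fall. Give sedentary mice locked wheels, stagger the cohorts, and have someone else code the transfer cages so your technician stays blind.

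Make beam foot slips your main secondary, and promote it only if pilot data show a clear deficit with little dependence on weight. BACHD mice can cross faster than wild-types while slipping more, so a shorter crossing time needn't mean improvement. This may vary between labs, so check the direction in your sedentary groups. Grip strength says little about coordination, and I'd rent the gait system only if gait is central to your hypothesis.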